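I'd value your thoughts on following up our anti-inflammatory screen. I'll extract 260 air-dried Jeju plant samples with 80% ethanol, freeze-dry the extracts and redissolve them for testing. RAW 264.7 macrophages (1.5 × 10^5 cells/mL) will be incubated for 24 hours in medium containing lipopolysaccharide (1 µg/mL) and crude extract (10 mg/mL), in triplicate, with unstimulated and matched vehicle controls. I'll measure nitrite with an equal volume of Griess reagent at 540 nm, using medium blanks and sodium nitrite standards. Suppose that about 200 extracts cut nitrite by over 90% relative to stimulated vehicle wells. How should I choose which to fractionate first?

Imagine we fractionate the best hit and end up with a saponin that simply lyses cells, although every control behaved. Working backwards, the standards showed that the Griess reaction worked, and the vehicle wells showed that the solvent was tolerated. Nothing showed that macrophages survived the extract, and dead cells make no nitric oxide.

To explain a 90% fall, the extracts would need to kill or disable most cells early in the incubation. At 10 mg/mL, that is very likely. We are making the medium 1% crude extract, roughly a hundred times a usual screening concentration, with enough tannins, saponins and other constituents to damage membranes, precipitate proteins and disturb pH. A hit rate of 200 out of 260, or 77%, fits general toxicity far better than selective inhibition.

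The readout could also mislead us, because concentrated polyphenols and other reductants can consume nitrite or suppress colour development, while pigments add absorbance. Medium blanks see neither effect. At this dose, interference could be substantial for some extracts, although cell damage is probably the main cause.

We therefore shouldn't choose from these results, since most hits probably reflect toxicity. First we check whether 10 mg/mL was meant to be the stock concentration. Then we rescreen all 260 at about 100 µg/mL and titrate the hits from roughly 3 to 200 µg/mL, measuring viability in the same stimulated wells. Washed-cell ATP or cell counts with microscopy are preferable to MTT alone, which plant reductants can inflate. We also include extract-only blanks and cell-free nitrite spikes. We fractionate first those extracts that suppress nitrite dose-dependently with at least about 80 to 90% viability and normal spike recovery, favouring a low IC50 and a wide gap between inhibitory and toxic concentrations.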